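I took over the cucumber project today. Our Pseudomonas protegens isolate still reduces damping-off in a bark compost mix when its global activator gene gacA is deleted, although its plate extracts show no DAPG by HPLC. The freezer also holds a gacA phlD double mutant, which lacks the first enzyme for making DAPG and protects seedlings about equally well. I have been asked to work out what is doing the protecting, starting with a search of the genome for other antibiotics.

Both strains still carry phlABC. PhlD only supplies phloroglucinol, and losing GacA need not shut down its conversion to DAPG. If the compost or roots provide phloroglucinol, both could make DAPG in pots while making none on plates. More replicates would never expose that, so the genome search can wait.

What I need most is an in-frame phlA deletion in the gacA background, tested beside the other two in the same compost.

I will also grow all three on agar with and without 50 µg/mL phloroglucinol, measuring inhibition and DAPG. Solvent and phloroglucinol-only plates will serve as controls, and I must check that this dose inhibits nothing by itself.

If only gacA phlA protects less, and only it fails to respond to feeding, DAPG made from outside precursor is the likely explanation. I would then complement phlA, compare root colonization and assay the compost for both compounds, since plates cannot prove production in pots. If protection survives the phlA deletion too, DAPG is probably dispensable here and I can start searching.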